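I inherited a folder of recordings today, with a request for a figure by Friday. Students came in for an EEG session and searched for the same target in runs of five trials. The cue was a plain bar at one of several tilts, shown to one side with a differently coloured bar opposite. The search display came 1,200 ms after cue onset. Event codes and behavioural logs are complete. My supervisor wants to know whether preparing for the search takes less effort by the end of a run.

The standard approach is to score the late positive component (LPC) and read lower voltage as lower load or anticipated effort. Its weakness is that it assumes the window contains a positivity. When cues are photographs of objects, a frontocentral negative slow wave can sit there instead, and its decline raises voltage and reverses the apparent story.

So what did these students see? They saw tilted bars, which are simple shapes. I have no reason to change the scoring, and I will do the ordinary LPC analysis.

First, I will remove trials with artefacts, reference to the average of the mastoids, and use the 200 ms preceding the cue as baseline. I can merge left and right cues for the midline averages.

Next, I will plot Fz, Cz and Pz across all trials and map 475–700 ms. I need those panels for the figure anyway, and they should show the familiar centroparietal positivity.

Then I will take mean centroparietal voltage in that window for each student at each of the five presentations. Those values go into a repeated-measures ANOVA with Greenhouse–Geisser correction. If the averages are noisy, I can combine presentations three to five while leaving the first two alone.

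My summary number will be the average of the later presentations minus the first. If it is below zero, the LPC has declined, which is consistent with less load or effort.

Finally, I will check response times, errors and contralateral delay activity. For that I will subtract ipsilateral from contralateral voltage at PO7/8 and P7/8 over 300–1000 ms, which avoids both the N2pc and the search display. If it shrinks along with the LPC while performance holds or improves, I will tell my supervisor that preparation appears to get easier.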